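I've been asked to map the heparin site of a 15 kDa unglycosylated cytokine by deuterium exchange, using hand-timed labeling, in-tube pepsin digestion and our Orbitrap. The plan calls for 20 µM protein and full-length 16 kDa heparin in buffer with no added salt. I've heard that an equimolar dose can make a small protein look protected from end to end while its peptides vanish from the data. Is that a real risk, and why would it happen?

Yes, the risk is real. In low salt, α1-microglobulin is broadly protected at just two proteins per chain, and it loses the most coverage where protection is strong. At five per chain, its coverage improves and its protection is localized. I should expect something similar from my cytokine, but labs get differing results, so I need my own comparison.

The reason is harder to pin down. One long chain most likely carries several proteins. Perhaps the complexes aggregate during labeling, or perhaps extra heparin touches more of each protein. It could also be that heparin hampers digestion or detection after the quench.

That last idea I can test by labeling free protein and adding the equimolar dose only with the acid. If that sample deteriorates, there is interference after labeling, and removing heparin before the pepsin would be worth a try.

For 5:1, I need 20 × 16 / (1000 × 5) = 0.064 mg/mL heparin. I'll compare coverage and 30-second uptake in replicates of 5:1, 2:1, 1:1 and heparin-free samples. Unless 1:1 gives a well-covered, local footprint, I'll work at 5:1.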